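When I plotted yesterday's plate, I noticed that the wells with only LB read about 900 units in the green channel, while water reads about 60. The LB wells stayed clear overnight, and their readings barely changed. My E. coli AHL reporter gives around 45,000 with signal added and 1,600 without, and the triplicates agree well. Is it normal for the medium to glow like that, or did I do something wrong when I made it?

Yes, that's normal, and nothing suggests you made it wrong. LB fluoresces in the green channel because yeast extract contains riboflavin and related compounds, with some extra from browning during autoclaving. Clear wells and a steady reading overnight are just what sterile medium should give.

Subtract the LB blank, rather than water, before calculating induction. That leaves 44,100 with signal and 700 without, or about 63-fold, so your reporter is working well. The small remainder without AHL is ordinary promoter leak plus the cells' own fluorescence.

Keep three LB-only wells on each plate, from the same bottle as your cultures, because the background varies between batches and a small shift changes your fold induction noticeably. If you later need to detect very weak responses, M9 with glucose and casamino acids has a lower background. For these experiments, carry on with LB.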